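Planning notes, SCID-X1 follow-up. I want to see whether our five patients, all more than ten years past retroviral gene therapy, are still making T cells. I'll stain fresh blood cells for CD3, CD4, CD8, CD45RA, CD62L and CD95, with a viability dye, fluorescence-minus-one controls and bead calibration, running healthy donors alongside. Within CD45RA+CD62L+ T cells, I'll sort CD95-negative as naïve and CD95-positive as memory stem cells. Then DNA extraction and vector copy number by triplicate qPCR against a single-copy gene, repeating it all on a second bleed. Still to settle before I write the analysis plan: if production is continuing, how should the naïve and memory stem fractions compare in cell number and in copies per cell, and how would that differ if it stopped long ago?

I first want to know whether memory cells could fill my naïve gate. CD45RA and CD62L alone would allow that, but CD95 separates out the memory stem cells that would otherwise mislead me. With fresh cells, fluorescence-minus-one controls and healthy donors, I would expect only slight spillover. That could explain a few events, but hardly a substantial, distinct CD95-negative population on two bleeds.

I also have to allow for naïve cells surviving for years and dividing peripherally. A small residual pool would therefore be ambiguous, although a well-maintained one after more than a decade favours continued production. Measuring T-cell receptor excision circles in the sorted cells would strengthen that reading.

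For copy number, I need to remember that T-cell development requires the corrected common gamma chain. Essentially every T cell should carry vector, whenever it was made, and memory cells inherit their precursors' copies.

If production continues, I expect a clear naïve population, usually outnumbering memory stem cells, which normally make up roughly a few percent of T cells. Both fractions should have similar copy numbers, roughly one to two per cell. If production stopped long ago, I expect naïve cells to be scarce or absent while self-renewing memory stem cells persist and dominate the CD45RA+CD62L+ gate. Copies per cell would stay about the same wherever enough cells remain to measure. I would therefore make absolute naïve counts, using a same-day lymphocyte count, and the naïve-to-memory-stem ratio the main readouts, with copy number confirming that the cells are gene-corrected.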